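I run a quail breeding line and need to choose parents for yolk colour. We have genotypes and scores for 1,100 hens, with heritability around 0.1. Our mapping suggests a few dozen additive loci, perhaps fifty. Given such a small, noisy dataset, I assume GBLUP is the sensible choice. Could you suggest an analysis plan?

Your small, noisy dataset actually strengthens the case for trying a random forest, provided the loci really are that few. Trees can single out markers near big effects, even additive ones, while GBLUP treats all markers alike beforehand. Tune the forest on separate birds, train both models on identical hens, and compare how well their predictions correlate with a later generation's scores. Support comes only from simulation, so check this before switching. Above all, verify the locus count: by about 100, the forest may have slipped behind GBLUP, whose accuracy hardly changes.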